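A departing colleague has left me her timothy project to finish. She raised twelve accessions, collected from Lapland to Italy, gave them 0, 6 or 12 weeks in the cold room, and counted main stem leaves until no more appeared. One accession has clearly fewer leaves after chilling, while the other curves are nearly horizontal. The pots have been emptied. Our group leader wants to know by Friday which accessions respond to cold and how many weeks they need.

Horizontal curves like these come about because leaf production in timothy is only loosely tied to flowering. A chilled plant may head weeks earlier on nearly the same number of leaves. An unchilled one may never head and still have few leaves, perhaps because it stalls or puts its growth into side shoots. Reading the curves as I would for wheat would hide both responses.

On Friday I can say that one accession shows evidence of responding and eleven are undetermined. Collection sites are too rough a guide to fill the gaps. I'll propose resowing as follows.

1. I chill vegetative plants under short days at 4–6 °C for 15, 12, 10, 2 or 0 weeks, staggering entry so that they leave together. I add a northern and a southern accession of known behaviour.
2. I grow them on at 15–20 °C with 16 h of light. This choice matters greatly, as 12 h may stop everything flowering and 20 h may let a northern type flower without the cold it otherwise needs.
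3. I spend about 100 days collecting heading dates and proportions, explicitly counting the plants that fail.
4. I class every tiller as vegetative, elongating or generative. A stem with nodes and a vegetative apex is only elongating, and I dissect when unsure.
5. I work out percent generative for main tillers and again for side tillers, which take more chilling to saturate.

Accessions heading just as early and fully without cold will be unresponsive, those helped by it facultative, and those heading only after it cold-requiring, all specified at 16 h. The weeks needed are where dates and percentages level out. No heading at all means retesting with longer days.

Little evidence lies behind these settings, so I'll trust the classes once the known accessions separate and a second run agrees.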